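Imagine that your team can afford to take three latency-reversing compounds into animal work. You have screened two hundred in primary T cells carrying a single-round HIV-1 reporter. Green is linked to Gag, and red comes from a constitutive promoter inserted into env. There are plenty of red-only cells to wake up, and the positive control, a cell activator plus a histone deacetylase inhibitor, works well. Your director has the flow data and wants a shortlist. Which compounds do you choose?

Before ranking anything, ask why those cells are silent. Tat and Rev are each encoded in two exons, and your red cassette sits in the intron between them. A cassette there can deplete both proteins. Transcription falls, export of the green reporter's RNA falls, and you get cells that look latent and resist ordinary stimulation. A useful drug could finish at the bottom of your list.

Doesn't the positive control protect you? It does not, because that powerful combination can largely overcome a lack of Tat.

Now, laboratories disagree about this effect, and only a few designs support it, so examine your own. Transfect the reporter and its parent in parallel. Use RT-qPCR to measure spliced tat/rev against gag, followed by each transcript alone. Challenge infected cells with PMA and ionomycin. Scarce RNA and a feeble response should make you suspect the vector. Then add Tat and Rev in trans, one at a time. Expect Tat to increase activity and make it less dependent on dose, and Rev mainly to help after stimulation.

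The essential repair is to relocate the cassette past both second coding exons, around the env/nef junction. You pay with Nef. Keep env inactive through a separate deletion, and leave the splice sites, Rev response element, polypurine tract and 3′ LTR alone. Simply matching the original intron length is unproven. Repeat the RNA checks, because the new position can disturb expression too. If your drugs might act through Nef, you will need a Nef-retaining design validated against its parent.

Next, vary the inoculum, since more virus means less apparent latency. Divide double positives by all red cells, plot that against the percentage infected, and compare constructs only where they overlap. Use Deming regression, as both measurements are noisy. Follow activated cultures for more than five days so that late expressers declare themselves.

Finally, retest the compounds, including the apparent failures, at matched total infection. Choose your three from that ranking.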